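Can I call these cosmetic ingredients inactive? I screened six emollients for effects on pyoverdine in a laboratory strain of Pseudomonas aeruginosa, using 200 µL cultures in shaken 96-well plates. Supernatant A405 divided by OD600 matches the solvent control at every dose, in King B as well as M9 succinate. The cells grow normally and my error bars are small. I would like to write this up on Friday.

Every culture you tested grew in a well. Even shaken wells can be oxygen-limited, which may suppress control pyoverdine and conceal substantial inhibition in both media. Retest all six at the highest screened dose allowing normal growth, using 5 mL of M9 succinate in 50 mL flasks at about 180 rpm, with matched plates alongside. Use three biological replicates at comparable growth phases, and divide treated, blank-corrected A405/OD600 by each format's own solvent control value. How often plates miss effects is unknown, but without this check you can claim only "no effect detected in microplates."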